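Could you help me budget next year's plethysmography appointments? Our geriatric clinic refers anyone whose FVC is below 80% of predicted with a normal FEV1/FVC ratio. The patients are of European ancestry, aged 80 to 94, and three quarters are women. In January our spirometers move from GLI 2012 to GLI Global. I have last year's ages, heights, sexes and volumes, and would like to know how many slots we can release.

Keep the slots for now, because you may need more. At average height, GLI Global predicts a larger FVC than even the 2012 European equation after about 78 in women and 91 in men. Most of your women will therefore lose percent predicted.

The pooled equation was refitted with one weight per ancestry group and sex across all ages. Europeans, who have the largest volumes, still dominate its oldest data, which apparently lifts that end of the curve. The old predictions do not bound it.

1. Compute both predictions at each patient's own age, sex and height, since taller people cross over earlier.
2. Calculate new percent predicted = old percent predicted × old prediction / new prediction.
3. Reapply your referral rule, count those entering and leaving, and budget from that total.
4. Repeat with GLI 2012 Other, which needs no ancestry assignment and keeps the old age curve. If the budget differs, present it alongside the recommended Global figure.

Extra referrals need not mean extra disease, as both references have sparse data at these ages.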